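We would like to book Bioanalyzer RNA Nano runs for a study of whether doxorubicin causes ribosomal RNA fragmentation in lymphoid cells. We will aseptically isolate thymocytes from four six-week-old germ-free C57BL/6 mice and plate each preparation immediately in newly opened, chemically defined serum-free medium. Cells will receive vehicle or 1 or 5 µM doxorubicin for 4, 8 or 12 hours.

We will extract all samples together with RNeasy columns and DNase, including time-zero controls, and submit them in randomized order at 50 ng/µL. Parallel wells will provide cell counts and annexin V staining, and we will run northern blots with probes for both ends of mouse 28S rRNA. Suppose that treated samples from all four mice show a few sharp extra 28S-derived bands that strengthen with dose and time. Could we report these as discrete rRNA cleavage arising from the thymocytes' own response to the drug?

Sharp bands that grow with dose and time suggest cutting at a few exposed sites in assembled ribosomes, since indiscriminate degradation tends to produce a smear. What I need to decide is whether anything besides the thymocytes could plausibly do that cutting or imitate it.

Microbes could contribute nucleases or their own ribosomal peaks, but germ-free donors, aseptic isolation and at most 12 hours in fresh medium leave them very little opportunity. There is no history of passaging in which mycoplasma could have become established, and no serum to supply RNases to leaky cells. The northern probes would also tie the fragments to mouse 28S. A few macrophages or stromal cells will accompany the thymocytes, but I would expect them to contribute too little RNA to explain prominent bands.

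I next wonder about damage after harvest. RNeasy lysis rapidly inactivates nucleases, and a fault in the columns or DNase should also affect the vehicle and time-zero samples extracted alongside. Equal loading and randomized order make a chip artifact an unlikely source of a dose response. Doxorubicin binds nucleic acids and fluoresces, but the washes should remove most of it, and residual fluorescence would not create shorter species that hybridize on a denaturing northern.

Thymocytes do die spontaneously in culture, especially without serum, so I would not be surprised by faint bands in the later vehicle samples. The matched time points measure that contribution. The drug will probably induce apoptosis as well, and 28S cleavage may be part of it, but apoptosis is itself the cells' own response. Your counts and annexin V staining will show how closely the two track. Some fragments could be lost into the medium as cells break up, which would tend to understate the cleavage.

So yes, with that result in all four mice, I would be confident reporting discrete 28S rRNA cleavage arising from the thymocytes' response to doxorubicin. That wording claims neither a particular nuclease nor independence from cell death, and your design supports it. Go ahead and book the runs as planned.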